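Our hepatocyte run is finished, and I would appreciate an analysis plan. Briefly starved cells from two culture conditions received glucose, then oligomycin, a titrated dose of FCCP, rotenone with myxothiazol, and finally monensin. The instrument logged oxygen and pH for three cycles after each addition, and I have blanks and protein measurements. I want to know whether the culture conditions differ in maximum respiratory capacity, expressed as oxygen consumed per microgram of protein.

The standard oxygen calculation will answer this. Had you wanted glycolytic or total ATP capacity, acidification after the inhibitors and monensin could have inflated it, and I would have asked for matched wells without sugar. Your endpoint uses only oxygen, so that acid background cannot affect it.

Correct the oxygen rates against the blanks. For each well, take the highest rate after FCCP and subtract the steady rate after rotenone and myxothiazol, before monensin. Divide by protein, average replicate wells, and compare the conditions across independent preparations.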